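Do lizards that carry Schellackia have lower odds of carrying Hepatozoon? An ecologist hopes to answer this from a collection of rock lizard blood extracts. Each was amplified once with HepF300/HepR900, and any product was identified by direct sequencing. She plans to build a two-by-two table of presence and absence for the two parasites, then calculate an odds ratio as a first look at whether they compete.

Retest every Schellackia-reading extract with hemogregarine-specific PCR before building the table. The need follows from the odds ratio, ad/bc, where a counts both parasites, b Schellackia only, c Hepatozoon only and d neither. The original primers favor Schellackia, so co-infections can read cleanly as Schellackia alone. That moves m animals from a to b, giving (a−m)d/[(b+m)c], which is smaller and mimics competition. Retesting returns verified positives to a.

The bias is thinly documented, so test known mixtures. Schellackia can also be missed, leaving even the corrected ratio provisional.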